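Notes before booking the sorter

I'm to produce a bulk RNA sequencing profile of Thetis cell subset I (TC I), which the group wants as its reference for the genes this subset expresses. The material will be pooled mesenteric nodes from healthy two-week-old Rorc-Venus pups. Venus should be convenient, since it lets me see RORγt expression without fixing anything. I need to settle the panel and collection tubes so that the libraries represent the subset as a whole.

The profile can only describe what lands in the tube, so the sort gate matters most. In these nodes, about 40–50% of TC I show no Venus, and they are still TC I by transcriptome. If I sort on the reporter, my reference will describe only the positive portion, and deeper sequencing won't bring back cells sent to waste. Switching to RORγt-Cre fate mapping would leave most of the Venus-negative cells behind too.

Why would both tools overlook them? TC I carry less RORγt protein than the other three subsets. The likely explanation is that expression in these cells and their progenitors is too low or short-lived to trip either label. It's also possible that they never expressed it, and a blank label can't settle that. I don't need the answer to plan the sort, because I want these cells in both cases.

So I'll use a workable gate that ignores RORγt:

1. I'll keep the suspension unfixed and start from live single cells.
2. I'll require CD45. I'm going to rely on NCAM1, which neural and some stromal cells also display, and I don't want their RNA in the libraries.
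3. I'll reject anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, and anything high for Siglec-F.
4. I'll draw the collection gate around MHC class II-high, NCAM1-positive cells, with NCAM1 providing the separation from conventional dendritic cells.
5. I'll open a Venus plot beneath that gate purely for the record, and write down each pool's total and its positive and negative fractions.

If someone later wants numbers to set beside conventional counts, I can give them the positive portion under the name "RORγt-positive TC I". For the reference libraries, everything in the collection gate goes into one tube per pool.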